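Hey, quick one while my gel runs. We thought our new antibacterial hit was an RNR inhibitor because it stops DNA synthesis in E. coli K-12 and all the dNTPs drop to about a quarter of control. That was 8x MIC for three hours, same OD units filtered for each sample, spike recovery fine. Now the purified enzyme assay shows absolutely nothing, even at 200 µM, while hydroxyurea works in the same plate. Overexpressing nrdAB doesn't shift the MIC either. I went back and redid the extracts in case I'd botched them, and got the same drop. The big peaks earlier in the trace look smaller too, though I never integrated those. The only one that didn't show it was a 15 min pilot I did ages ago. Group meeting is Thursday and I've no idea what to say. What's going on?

It's probably not an RNR inhibitor. After three hours at 8x MIC, your cells were likely dead or leaky, and those still count towards OD. The big early peaks probably include ribonucleotides, so their shrinking suggests general metabolite loss. RNR inhibition should hit dNTPs within minutes, which makes your negative pilot informative.

Before Thursday, I'd do these in order:

- Integrate the old peaks, identifying them against standards. If ATP and the other NTPs also fell to about a quarter, the drop isn't specific. Rising ADP and AMP suggest energy failure, while losing everything suggests leakage.
- Sample at 5, 15, 30 and 180 minutes at 1x to 2x MIC for nucleotides, colony counts and propidium iodide uptake, with hydroxyurea alongside. Keep the filtrate, since ATP there indicates leakage. Dividing each dNTP by summed NTPs corrects for dead cells if NTPs track intact cell number. They don't always, so check, and otherwise use amounts per intact cell.
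- If there's time, compare early DNA, RNA and protein labelling. Everything stopping together points to membranes or energy metabolism. DNA stopping first with intact pools, or with some unused dNTPs accumulating, points to gyrase, replication proteins or DNA damage.

Only an early, selective dNTP drop would revive RNR. If the target stays unclear, select resistant mutants and sequence them.

At group meeting, you could say: "The dNTP drop is reproducible but looks late and secondary. Neither the enzyme assay nor overexpression supports RNR, so I'm now testing what fails first."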